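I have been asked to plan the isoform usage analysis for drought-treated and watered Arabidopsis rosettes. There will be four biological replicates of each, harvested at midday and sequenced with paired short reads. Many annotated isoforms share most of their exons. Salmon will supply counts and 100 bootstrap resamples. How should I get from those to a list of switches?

These counts are estimates with unequal uncertainty. Scaling down uncertain measurements can repair one model's variance assumptions while upsetting another's, so I must choose input and test together.

Shared exons will give some isoforms large overdispersions. Dividing by these helps edgeR and limma, but can promote false hits in satuRn, conceivably by altering within-gene proportions. With four replicates, satuRn might also miss most drought responses.

I will import with catchSalmon, divide by overdispersion, filter, normalise, and run glmQLFit and diffSplice in edgeR 4.6 or later. That should give better power with controlled errors. Any satuRn comparison gets raw estimates. The support is mouse-based and other labs' results are mixed, so I will check on simulated Arabidopsis switches, and see whether division returns ambiguous transcripts to the smooth trend of biological variation against abundance.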